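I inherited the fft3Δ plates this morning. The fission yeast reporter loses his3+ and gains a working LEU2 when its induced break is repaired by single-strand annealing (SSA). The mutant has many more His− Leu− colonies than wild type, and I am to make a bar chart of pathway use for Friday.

Most people would label that bar "end joining", but colonies carrying the SSA product can fail on leucine dropout replicas. I'll label it "unassigned" until I have sequenced junctions from 10–20 per strain, picked off the nonselective plate, with parental and Leu+ controls. Complete LEU2 without the intervening DNA counts as SSA, end joining requires its own junction, and failed PCRs remain unresolved. Then I'll move the confirmed proportion into the SSA bar. To see whether annealing is simply late, I'll run qPCR time courses of both product and cutting.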